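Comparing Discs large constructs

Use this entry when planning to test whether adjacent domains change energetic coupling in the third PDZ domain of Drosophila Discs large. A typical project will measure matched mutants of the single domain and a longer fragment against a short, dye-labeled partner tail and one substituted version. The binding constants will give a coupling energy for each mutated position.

A quick comparison could credit adjacent domains with general rewiring that appears with only one probe. In mammalian PSD-95, isolated and multidomain PDZ3 give largely opposite couplings with short dansylated CRIPT, but weaker, more similar maps with a natively extended version. The roles of added residues and dye position remain unresolved. Check for the same dependence in the fly protein.

1. Prepare short and natively extended tails, even if their affinities match. Equal affinity does not guarantee equal coupling.
2. Pilot one substitution at both lengths, since extension can make kinetics too fast to measure.
3. Run identical cycles in both constructs with both tails. This doubles the work but matters most, because another substitution in the short tail would miss length dependence.
4. For biphasic binding, confirm that paired rate constants describe one conformation. Otherwise their ratio misleads.
5. Subtract single-domain from multidomain couplings for each tail. Propagate errors and replicate several cycles to distinguish differences from noise.
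6. Assign only persistent differences to adjacent domains, and name the ligands tested.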